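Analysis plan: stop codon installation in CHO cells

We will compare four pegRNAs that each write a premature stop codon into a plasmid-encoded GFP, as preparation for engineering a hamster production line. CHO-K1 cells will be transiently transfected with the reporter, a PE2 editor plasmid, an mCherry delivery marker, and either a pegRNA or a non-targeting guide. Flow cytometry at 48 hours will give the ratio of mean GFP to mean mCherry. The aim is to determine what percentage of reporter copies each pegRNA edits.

The primary endpoint will come from deep sequencing of the target amplicon, using DNA harvested alongside the cytometry samples. Efficiency is the number of reads with exactly the intended edit divided by all aligned reads. Indels will be tabulated separately.

Fluorescence will be secondary because a nickase directed to a reporter can lower its protein without editing it, even while mRNA stays level. The non-targeting guide never brings the editor to GFP, and mCherry corrects for delivery, so this comparison tends to overstate efficiency.

Each pegRNA will therefore also be transfected with Cas9 H840A lacking reverse transcriptase. With normalized signals N for non-targeting, K for nickase and P for editor, we will report total loss as 1 − P/N, background as 1 − K/N, and editing-associated loss as approximately 1 − P/K.

That last estimate is unvalidated. It assumes multiplying effects, equal background from both enzymes, and no signal from edited copies. We will check it against sequencing across replicates, and sequencing will settle any disagreement. No background value will be borrowed from another cell type.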